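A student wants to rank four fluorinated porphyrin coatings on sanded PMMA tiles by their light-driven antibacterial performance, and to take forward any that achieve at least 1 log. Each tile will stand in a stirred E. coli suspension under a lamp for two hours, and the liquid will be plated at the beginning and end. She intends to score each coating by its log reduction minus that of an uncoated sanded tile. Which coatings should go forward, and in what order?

**Question 1. Can the uncoated tile supply the background for all four coatings?**

She cannot assume so. Bare roughened acrylic lowers a suspended E. coli count by about half over two hours, even in darkness. When it carries the fluorinated sensitizer ZnF16Pc, the count hardly moves until the lamp comes on. Subtracting the bare loss then strips about 0.3 log from a real light-driven effect. Her porphyrins may or may not behave like that, and they need not behave like one another, so each needs its own dark measurement.

**Question 2. What should she run and calculate?**

She should run all four coatings and the bare tile both lit and dark, at least in triplicate, for the whole two hours. For every run, she plates the liquid at both ends and calculates L = log10(initial count/final count), then averages the replicates.

Next she compares each coating's dark L with the bare dark L. Where they agree, the planned subtraction is sound. Where they differ, the coating's own dark run must be the baseline. One formula covers both cases:

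Score = (L coated, lit − L coated, dark) − (L bare, lit − L bare, dark).

The second bracket is the effect of light alone, which no porphyrin should get credit for. The bare dark loss is listed separately.

**Question 3. Could this change her selection?**

Yes. Subtracting one bare value from everything leaves the raw order intact, including any differences in dark loss. Imagine that light alone does nothing and the bare tile loses 0.3 log. If coating A lost 1.2 log lit and nothing dark, while B lost 1.4 lit and 0.5 dark, her original scores would be 0.9 and 1.1. The correct scores would be 1.2 and 0.9, so she would have advanced the wrong coating.

She should rank by the scores from Question 2 and take forward those that reach 1 log.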